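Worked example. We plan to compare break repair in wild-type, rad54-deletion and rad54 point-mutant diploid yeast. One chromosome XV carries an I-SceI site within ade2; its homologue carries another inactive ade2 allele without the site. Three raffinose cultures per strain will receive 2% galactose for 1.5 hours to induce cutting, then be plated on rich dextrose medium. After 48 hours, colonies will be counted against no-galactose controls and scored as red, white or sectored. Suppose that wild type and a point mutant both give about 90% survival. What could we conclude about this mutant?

What does a colony actually tell me? It shows that a plated cell left dividing descendants, which need not mean that it repaired the break. These cells are diploid, and the uncut homologue carries every essential gene on chromosome XV. A cell can lose the broken copy and still grow, perhaps slowly at first, and may later duplicate the remaining one. Cells that escape cutting during the 1.5-hour pulse also survive.

So if the mutant could not recombine at all, I would still expect many colonies, quite possibly near 90%. This route is large enough to hide the entire defect. Would colour rescue me? White colonies or sectors indicate a restored ADE2, but red could mean no cutting, conversion to the homologue's inactive allele, or chromosome loss.

I therefore conclude only that the mutant survives induction about as well as wild type, and I cannot call it repair-proficient. If the deletion also survives well, that confirms that survival is uninformative. I would compare white and sectored frequencies across all three strains, measure cutting directly, and score retention of heterozygous markers on both arms of chromosome XV, using re-induction to identify red colonies that still carry an intact site.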